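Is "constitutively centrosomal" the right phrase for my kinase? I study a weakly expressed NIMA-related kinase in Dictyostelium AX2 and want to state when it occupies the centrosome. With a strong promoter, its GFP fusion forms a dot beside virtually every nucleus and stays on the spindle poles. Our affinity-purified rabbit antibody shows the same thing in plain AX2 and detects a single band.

That phrase could turn a visit of minutes into permanent residence. Overexpression can extend localization, and your one band could conceal a cross-reacting structural protein, so both results may be wrong for different reasons.

Fuse mNeonGreen to the chromosomal gene under its own promoter. Once PCR confirms replacement and the cells grow, develop and divide normally, film them with red tubulin, starting before mitosis. Time the dot's appearance and loss against microtubule breakdown. Brighten a weak signal with a tandem tag, never a stronger promoter, and call blank stages "not detectable."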